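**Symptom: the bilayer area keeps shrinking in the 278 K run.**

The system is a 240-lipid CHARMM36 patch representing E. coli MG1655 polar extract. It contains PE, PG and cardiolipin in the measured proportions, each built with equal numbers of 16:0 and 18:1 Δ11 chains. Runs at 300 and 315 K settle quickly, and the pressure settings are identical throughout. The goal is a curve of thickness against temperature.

Real extracts stay fluid partly through their varied minor chains, and this kind is only about 37% saturated. Your patch lacks that variety and is 50% saturated, so it may be gelling.

Restore the measured saturation by giving one species two kinked tails, such as PG with two cy17:0 cis-9,10 chains. Also change 18:1 Δ11 to non-native Δ9. Correcting saturation alone can leave cold ordering, which the more central double bond counteracts.

This remedy has a mixed record, so confirm area, thickness and tail order against the complete composition across your temperatures.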